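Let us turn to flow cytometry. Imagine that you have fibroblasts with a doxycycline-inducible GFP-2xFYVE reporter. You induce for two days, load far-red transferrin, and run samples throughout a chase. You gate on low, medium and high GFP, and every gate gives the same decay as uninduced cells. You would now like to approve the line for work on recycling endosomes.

What has the cytometer actually measured? It reports how much transferrin remains, wherever that transferrin sits. But this reporter sequesters PI3P and can behave like a Vps34 inhibitor. The pericentriolar compartment disappears, Rab11a spreads outwards, and transferrin gets out just as fast, apparently from early endosomes. All three gates, including the lowest, could contain cells without the compartment.

So put the cells under a confocal microscope, alongside probe-free, GFP-only and double C215S cells, all given doxycycline. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and image the full depth of each cell. Subtract background and ask what fraction of Rab11a occupies a 90-degree sector facing the centrosome, half a nuclear diameter deep. About half is typical. Count subnuclear signal separately from the periphery, since normal clusters sometimes sit there.

Now plot that fraction, and transferrin's three-dimensional Manders overlap with Rab11a, against GFP. Approve only an expression range that matches the controls. Would a brief induction be safe? That is not established, so test it the same way.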